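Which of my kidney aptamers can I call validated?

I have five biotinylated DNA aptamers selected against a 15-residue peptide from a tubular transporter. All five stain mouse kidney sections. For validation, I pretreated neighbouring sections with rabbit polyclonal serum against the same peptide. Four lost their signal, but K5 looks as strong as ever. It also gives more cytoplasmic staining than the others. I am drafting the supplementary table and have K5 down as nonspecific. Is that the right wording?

Write "specificity unresolved" for now. Your wording assumes that a polyclonal serum covers all 15 residues, yet an epitope may need only seven or eight. Antibodies can cluster on the most immunogenic stretch and leave the rest available to K5, however much serum you add.

The most useful next step is to see whether K5 and the antibodies can occupy the peptide together.

1. Bind antibodies from that same serum to protein A beads, then wash. Prepare pre-immune beads too, to check for peptide sticking.
2. Split the beads and incubate for an hour with or without 3 µM peptide. Wash three times to leave only antibody-held peptide.
3. Add 1 µM K5 to both portions for an hour. In separate tubes, do the same with one of your four blocked aptamers.
4. Wash three times, release the DNA with 0.15 M NaOH and add equimolar HCl.
5. Run replicate qPCRs with a standard curve. Enrichment equals copies from peptide-loaded beads divided by copies from peptide-free beads.

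Clear enrichment of K5, with the blocked aptamer near background, points to a second epitope. There is no established cutoff.

You still need to know what K5 binds in kidney. Pre-incubate 250 nM K5 with 12.5 µM soluble recombinant target containing your peptide, and stain with the whole mixture. The signal should fade. An aptamer to an unrelated protein should be unaffected, showing that the competitor does not simply soak up DNA. Also check that K5 pulls the transporter out of kidney homogenate, using an antibody blot.

The cytoplasmic pattern decides nothing, because fixation and compartment affect epitope exposure. See whether heat-induced retrieval brings the patterns together.

If the tests agree, write "binding consistent with an epitope not covered by the antiserum". If they fail and the controls work, off-target binding becomes the likelier explanation. This approach rests on limited evidence and cannot rule out extra targets, so stain knockout kidney if you can get it.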